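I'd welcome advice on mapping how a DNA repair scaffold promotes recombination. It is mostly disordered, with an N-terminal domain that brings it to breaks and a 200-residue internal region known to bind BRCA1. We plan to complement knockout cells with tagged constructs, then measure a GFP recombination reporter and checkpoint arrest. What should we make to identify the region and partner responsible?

Be careful wherever one broad region is the favorite before mapping starts. Taking it all out may abolish an activity housed in the untouched sequence alongside, and good expression won't warn you. Your scaffold could still reach breaks and fail at recombination, leading you to name BRCA1 when a neighboring segment uses another partner.

Divide the region and both flanks into adjoining deletions of roughly 25 residues. Also test progressively shorter fragments, each with the targeting domain attached. If one restores recombination without the BRCA1 region, that region isn't essential. If the only damaging deletions fall in a flank within that fragment, credit the flank.

Follow each damaging deletion with a scrambled insert of matching length. Rescue suggests a spacer, but judge recombination and arrest independently, because they may differ. Leave BRCA1 until last, then ask whether recombination survives several small mutations that demonstrably prevent its binding.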